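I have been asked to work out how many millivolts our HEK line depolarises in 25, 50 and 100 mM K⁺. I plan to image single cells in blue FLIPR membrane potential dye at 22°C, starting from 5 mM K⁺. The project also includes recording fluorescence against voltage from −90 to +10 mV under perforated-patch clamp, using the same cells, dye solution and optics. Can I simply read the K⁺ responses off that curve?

A hasty conversion would get the size of every depolarisation wrong if the voltages behind the curve were wrong, so I should ask where they come from.

The trouble arises when K⁺ steps serve as standards and their voltages are calculated. In some HEK cultures, the Goldman-Hodgkin-Katz equation with permeabilities from other cells assigns too narrow a span. The dye then looks too sensitive, and responses come out a third to a half too small. If K⁺ steps were my only standards, I would fit the Nernst relation above 10 mM and look for a straight line with an apparent charge near 0.6–0.7.

Here, though, the amplifier imposes the calibration voltages. No permeability enters the calculation, and I do not need K⁺ to dominate the potential. The high K⁺ solutions are just treatments, so the ordinary procedure applies.

1. I will let the dye equilibrate and keep dye, quencher, illumination and camera settings constant throughout.
2. Once electrical access is stable, I will record each patched cell's resting potential and take its background-subtracted fluorescence at that voltage as F0.
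3. I will clamp at voltages from −90 to +10 mV, waiting at each for the fluorescence, F, to settle.
4. I will plot ln(F/F0) against the imposed change from rest. If the plot is straight, its slope, b, gives the conversion ΔV = ln(F/F0)/b.
5. I will apply each K⁺ solution, with K⁺ replacing Na⁺, and divide the background-subtracted plateau by that cell's baseline in 5 mM K⁺.
6. I will convert those ratios within the range covered by the curve and summarise them across cells.

Even if the depolarisations fall short of the Nernst prediction, I will have no reason to rescale them, since some lines really do respond that weakly. I will read the millivolts from the clamp curve as planned.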